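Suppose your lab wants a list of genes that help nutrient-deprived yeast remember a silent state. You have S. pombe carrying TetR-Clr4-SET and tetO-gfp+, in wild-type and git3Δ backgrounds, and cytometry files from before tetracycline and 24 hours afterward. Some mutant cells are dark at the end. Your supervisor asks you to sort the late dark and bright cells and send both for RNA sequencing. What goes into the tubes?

Before you fill any tube, open the earlier files. Your gene list depends on those dark cells having inherited a properly silenced state. You might assume that git3Δ, with less Epe1, behaves like epe1Δ. Yet it silences this reporter poorly even before tetracycline, despite increasing spreading at a native boundary. The evidence is thin, so look for yourself.

Draw the off gate at the 99th percentile of GFP-negative cells. Lay the untreated mutant's whole distribution over silenced wild type and an unsilenced control. If it matches wild type, calculate final over initial off fraction, account for doublings, and proceed.

If it is shifted, do not sequence the late dark cells as a memory population. Can you just divide by the starting fraction? No, because the starting chromatin may still differ. Report defective initial silencing, with inheritance unresolved.

Given a distinct off peak, one reasonable but unvalidated option is to sort before release, check H3K9 methylation by ChIP, and follow that subset with and without tetracycline. Measure Epe1 protein too, because RNA sequencing would miss its reduced translation.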